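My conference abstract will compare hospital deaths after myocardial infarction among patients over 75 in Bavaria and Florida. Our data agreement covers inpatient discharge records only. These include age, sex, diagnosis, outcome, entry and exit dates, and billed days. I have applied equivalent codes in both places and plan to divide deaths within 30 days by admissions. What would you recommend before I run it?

Exclude every same-day stay in both Bavaria and Florida, and report that comparison alongside your planned one. With N admissions, D in-hospital deaths within 30 days, N0 same-day stays and D0 deaths among them, the rate becomes (D − D0)/(N − N0). Same-day survivors must come out too. Identify these stays from the dates, because billed days may round them up to one.

The reason is that payment rules decide who enters your files. A woman who dies an hour after reaching a Munich hospital normally becomes an inpatient case. In Miami she may be billed as an outpatient and never reach your dataset. Roughly a quarter or more of hospital infarction deaths happen on the arrival day, so this can noticeably disadvantage Bavaria. Tabulate deaths by day to see whether Florida's day-zero share looks low.

Standardize both versions by age and sex, with transfers handled identically. State in the abstract that exclusion understates absolute mortality and misses short overnight stays, and that a residual difference does not prove unequal care.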